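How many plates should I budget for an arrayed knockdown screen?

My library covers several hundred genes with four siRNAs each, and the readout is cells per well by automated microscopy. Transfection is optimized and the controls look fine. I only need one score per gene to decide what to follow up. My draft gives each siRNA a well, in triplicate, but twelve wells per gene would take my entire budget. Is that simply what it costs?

You can do the primary screen with two wells per gene. A mixture of four siRNAs can give gene scores at least as reproducible as the mean of the same four tested individually, perhaps because each one's off-target activity is diluted while all four attack the intended transcript.

Your draft spends heavily on repeats, yet the largest error belongs to the sequences themselves. Expect an siRNA to agree fairly well with itself and poorly with others against the same gene. Triplicates just measure that bias more precisely.

1. Combine each gene's four siRNAs in equal parts, holding the total at your normal single-siRNA concentration, such as 20 nM.
2. Perform two independent replicates. The second is your quality check, and if they agree well, a third adds little.
3. Convert counts to y = log2(count + 1).
4. On each plate, compute z = (y − median)/(1.4826 × MAD), using the median and median absolute deviation (MAD) of y in the library wells. This requires that most genes have little effect.
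5. Average the two z values and sort the genes.
6. Use the remaining budget on different sequences, working down from the top. Matching duplicates can still be an off-target hit, so validate with the new siRNAs in individual wells.

The case for pools rests on limited cell and reagent types, and other labs have favored singles. It concerns agreement between libraries rather than true hits, and doesn't cover medians or seed-corrected scores.

To check your system, screen a subset in both formats with equal replication. Average independent siRNAs from another vendor as a reference, and correlate each format's scores with it. The correlations will probably be low, so bootstrap over genes to judge their difference. Stay with pools unless singles clearly come out ahead.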